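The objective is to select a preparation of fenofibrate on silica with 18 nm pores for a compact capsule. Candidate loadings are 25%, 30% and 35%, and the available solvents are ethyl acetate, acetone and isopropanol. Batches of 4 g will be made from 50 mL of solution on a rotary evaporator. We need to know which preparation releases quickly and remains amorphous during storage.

The primary factor will be evaporation temperature, which can outweigh solvent choice. Standard evaporation at 40 °C under vacuum leaves some crystals and can cost roughly twenty percentage points of release, probably because the drug comes out of solution before being adsorbed.

Batches will therefore be rotated at 50 rpm in ethyl acetate boiling at 77 °C, with the apparatus vented. Once no liquid remains visible, they will be dried below 10 mbar for 30 minutes and tested for residual solvent.

Because support is limited to one silica at laboratory scale, a 30% control will be made at 40 °C under vacuum. Two-hour non-sink profiles at matched loading will be compared using f2 = 50 log10[100/√(1 + D)], with D the mean squared difference in percent released across time points. Values under 50 will count as different.

Loading will be decided last, using hot-processed powders only. Calorimetry and X-ray diffraction will be run before and after storage, since recrystallization becomes likely above about 30%.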